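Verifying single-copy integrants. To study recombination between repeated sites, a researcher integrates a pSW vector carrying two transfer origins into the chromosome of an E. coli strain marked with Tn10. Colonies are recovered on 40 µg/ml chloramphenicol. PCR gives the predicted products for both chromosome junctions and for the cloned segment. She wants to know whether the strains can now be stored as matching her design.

These reactions leave the resistance marker unchecked. Tn10 supplies IS10, and chloramphenicol can select integrants with this element just upstream of cat. Its outward-facing promoters probably help a single gene copy provide enough resistance. The junctions and cloned segment remain normal.

Amplify from upstream of the cat promoter into the coding sequence in every candidate, using the starting vector as a reference. An affected integrant gives the designed product size plus 1.3 kb. Confirm by sequencing, looking for IS10 bounded by a 9 bp duplication about 50 bp before the start codon.

Keep an unaffected clone, or repeat the integration, using about 10 µg/ml in all plates and broth. Verify that this suppresses the parent strain, increase it only if necessary, and minimise passages. A verified IS10-free recipient is also worth considering.

Mild selection reduces the risk, but in single copy more than half of the candidates may still be affected. That estimate rests on little evidence, so pick plenty of colonies and screen each before storage.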